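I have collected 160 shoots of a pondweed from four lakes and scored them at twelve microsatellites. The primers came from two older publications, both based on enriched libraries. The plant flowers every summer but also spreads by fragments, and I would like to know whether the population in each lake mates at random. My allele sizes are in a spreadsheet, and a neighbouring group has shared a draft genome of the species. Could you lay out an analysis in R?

First find out how many separate loci you have. Markers developed without a genome can overlap or lie inside one another. Such markers are inherited together even under random mating, yet the usual permutation test shuffles them separately, so importing all twelve could make a sexual population look clonal. Clone correction does not cure this, and more shoots make a false rejection more likely.

1. Align the primers or flanking sequences to the draft genome, and group markers that are nested, overlapping or adjacent. Those on different contigs may still be linked.
2. For markers you cannot place, provisionally clone-correct, cross-tabulate alleles and run poppr's `pair.ia`. A constant size difference suggests one repeat scored twice. An outstanding pair only suggests linkage, so report any removal on that basis as a sensitivity analysis.
3. Keep one marker per group, choosing by scoring reliability, then completeness, then diversity.
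4. Redefine multilocus genotypes from the retained markers. Check that the genotype accumulation curve levels off, and then clone-correct within each lake.
5. For each lake, run `ia` with `sample = 999` on the full and clone-corrected data, treating the latter as primary. Read the standardized index of association, r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), where the sums cover locus pairs and use distances between shoots at each locus.
6. Repeat with the other member of each pair. The conclusion should hold. Significance that appears only with both members included points to redundancy.

For scale, m perfectly redundant pairs among L equally variable markers add roughly m / [L(L−1)/2]. Two pairs among your twelve would add about 0.03, or less with incomplete association. That is an expectation from the formula, so compare pruned and unpruned runs to see your own effect.

If association remains, consider mixed lineages or recent admixture. Test within lineages where numbers allow, and check ancestry claims with genome-wide SNPs.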